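A ratio misleads when the treatment alters the quantity chosen as its baseline. Cell biologists, for example, express a phosphorylated protein as a share of that protein's total. The inhibitor CHIR99021 can deplete its target, GSK3β, by an unknown route, so the share can climb with no gain in the phosphorylated form. Any baseline measured after treatment is open to such a shift.

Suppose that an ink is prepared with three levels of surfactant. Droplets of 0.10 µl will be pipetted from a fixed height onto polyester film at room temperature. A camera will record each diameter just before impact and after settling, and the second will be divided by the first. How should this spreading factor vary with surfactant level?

Like total GSK3β, the diameter before impact is measured on material already treated, although here the likely shift is upward. In leaf-wetting work, pipetted droplets can contain air, more frequently as surfactant increases. Bubbles add width without liquid, so the factor may flatten or fall while coverage improves, and the best-spreading ink could appear mediocre. For ink this is only a suspicion.

To settle it, inspect the frames for bubbles and compare each imaged diameter with (6V/π)^(1/3), here 0.576 mm. Flag any excess beyond the scatter of surfactant-free controls. Rank the inks by wetted area, measured from above at equal liquid volume and a common time. If a dimensionless value is required, divide the footprint's equivalent diameter by 0.576 mm.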